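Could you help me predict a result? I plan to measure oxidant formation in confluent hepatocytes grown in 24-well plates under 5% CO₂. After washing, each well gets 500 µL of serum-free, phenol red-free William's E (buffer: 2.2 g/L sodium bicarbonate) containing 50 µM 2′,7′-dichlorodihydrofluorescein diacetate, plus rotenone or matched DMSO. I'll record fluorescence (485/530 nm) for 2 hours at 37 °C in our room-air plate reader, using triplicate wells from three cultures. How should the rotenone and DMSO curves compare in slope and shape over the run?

Let's follow the probe. We start with diacetate in the medium, some of which enters cells, where esterases release the oxidisable form, DCFH. The rest stays outside and can hydrolyse spontaneously. DCFH can then leak out or become fluorescent DCF, which hepatocytes also export. Since we read the whole well, exported dye still counts, but so does dye oxidised outside the cells.

That background matters because our buffer is escaping. About 26 mM bicarbonate needs 5% CO₂ to hold pH 7.4. With under 3 mm of warm medium in room air, we can expect roughly pH 8 within an hour, and higher afterwards. Alkalinity speeds both probe hydrolysis and oxidation, and stresses the cells. Matched DMSO wells share the drift, but subtraction cannot recover how rotenone would act at normal pH.

At the oxidation step, rotenone can increase superoxide from complex I, but DCFH reports this indirectly, through peroxide and haem or iron catalysts. That increment may be modest beside our growing background.

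So we should expect both curves to rise and bend upwards, with rotenone close to DMSO or only modestly steeper. The late slopes will be heavily shaped by alkalinisation, so a small gap would not show that rotenone makes no oxidants. We should supply 5% CO₂ or replace the bicarbonate with about 20 mM HEPES, at pH 7.4 at 37 °C, and check the final pH. We also need cell-free wells with each treatment, since medium components, including HEPES, can promote probe oxidation.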